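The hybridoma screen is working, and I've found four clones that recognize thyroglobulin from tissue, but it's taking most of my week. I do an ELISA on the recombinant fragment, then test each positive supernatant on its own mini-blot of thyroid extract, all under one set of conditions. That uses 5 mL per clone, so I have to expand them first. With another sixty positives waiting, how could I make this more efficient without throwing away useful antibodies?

I'd put all sixty through an ELISA on native thyroglobulin first, then blot on shared membranes. That takes a few hundred microlitres per clone, so you can skip the expansion. It also catches antibodies your single blot condition may be discarding, since thyroglobulin is rich in disulfides and many epitopes disappear with SDS or reduction.

Coat purified thyroglobulin at 1 to 2 µg/mL, or thyroid extract at about 5 to 10 µg/mL, and test 50 µL of each supernatant. Include an unrelated tissue extract, a medium blank and your four confirmed clones. If the fragment is tagged, add an unrelated protein with the same tag. Retest any earlier blot negatives you still have, too.

For blotting, load extract across one wide well on a 3 to 8% Tris-acetate or 5% gel, running one gel reduced and one unreduced. Wet transfer overnight in the cold, check with Ponceau and cut numbered 3 mm strips, about twenty per membrane. Each needs 0.5 to 1 mL of supernatant diluted 1:5, and you can repeat negatives more concentrated. A multichannel blotting manifold uses even less, if you can borrow one.

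Keep anything that specifically recognizes tissue protein in any format. If you ultimately want staining or a sandwich assay, test that before dropping clones, and don't rank on signal alone, because antibody concentrations vary widely.

Meanwhile, freeze a backup of every positive from a 24-well plate and subclone your four good ones before nonproducers overgrow them.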